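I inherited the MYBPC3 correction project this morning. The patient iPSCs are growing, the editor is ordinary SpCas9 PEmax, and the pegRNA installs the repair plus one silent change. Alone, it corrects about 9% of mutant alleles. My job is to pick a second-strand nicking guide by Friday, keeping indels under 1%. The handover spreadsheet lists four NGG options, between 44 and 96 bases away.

Normally I would screen those four, but they all nick uncorrected DNA too, inviting simultaneous nicks and indels. I want a guide that depends on the repair. SpCas9 can use NAG weakly, so I will rescan the corrected sequence, opposite the pegRNA protospacer, for both NAG and NGG. Targets where my changes create the PAM or alter nearby protospacer bases go first, regardless of nick spacing. The NAG evidence is slim, so I need replicates showing more correction than the pegRNA alone and indels under 1%. The spreadsheet becomes my fallback.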